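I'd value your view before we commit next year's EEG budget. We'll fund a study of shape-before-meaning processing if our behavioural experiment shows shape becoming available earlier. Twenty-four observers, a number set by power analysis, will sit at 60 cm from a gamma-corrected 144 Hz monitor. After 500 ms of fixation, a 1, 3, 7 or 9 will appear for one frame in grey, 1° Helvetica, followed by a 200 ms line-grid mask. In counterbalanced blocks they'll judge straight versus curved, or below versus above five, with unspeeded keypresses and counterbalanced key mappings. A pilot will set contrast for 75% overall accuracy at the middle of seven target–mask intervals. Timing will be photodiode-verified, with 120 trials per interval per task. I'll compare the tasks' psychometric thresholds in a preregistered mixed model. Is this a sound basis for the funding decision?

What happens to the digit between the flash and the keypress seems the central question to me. On many trials the mask will erase it, yet the observer must still answer. Could seeing nothing be informative? A line grid may hide the straight 1 and 7 better than the curved 3 and 9. Answering "straight" whenever nothing appears would then beat chance. The same trick fails for magnitude, because 1 and 7 lie on opposite sides of five. Shape would get a lower threshold without being processed earlier.

This requires unequal visibility that lines up with one task's categories, and observers who guess accordingly. It disappears if the digits are equally detectable, or if the hidden ones split evenly between responses. Your pooled 75% calibration ensures neither.

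I would not base the budget on this yet. First run a present/absent pilot with this mask, all seven intervals and half the trials blank. Calculate d′ for each digit, adjust individual contrasts until detection matches at intermediate intervals, and use those settings in both tasks.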